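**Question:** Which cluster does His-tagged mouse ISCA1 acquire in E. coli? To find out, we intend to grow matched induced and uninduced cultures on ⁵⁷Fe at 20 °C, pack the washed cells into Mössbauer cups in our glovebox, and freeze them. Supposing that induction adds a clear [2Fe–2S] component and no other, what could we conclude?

**Best answer:** Whenever a sample is prepared in just one atmosphere, ask whether the preparation decides what you see. Isolating a protein can lose it or change its cofactor. ISCA1 can inexplicably precipitate during anaerobic purification while surviving in air, and air can alter other proteins' clusters without removing them. Results are inconsistent across labs, so people isolating ISCA1 should compare both routes, spectra first.

That loss requires a purification, however, and you have none. The protein stays inside the cells, and all their iron goes into the cup. The uninduced culture accounts for the host's background.

Read the difference in the ordinary way. It would support ISCA1 carrying [2Fe–2S] in E. coli, though not necessarily in mouse mitochondria. Pack and freeze the cells as you intend, and report it as the form present in the expression host.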